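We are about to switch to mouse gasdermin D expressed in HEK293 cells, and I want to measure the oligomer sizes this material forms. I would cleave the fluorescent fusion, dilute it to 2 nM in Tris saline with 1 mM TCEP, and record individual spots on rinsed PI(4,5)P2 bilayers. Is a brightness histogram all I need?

**Best answer:** Spots come from protein that binds and survives rinsing, so a histogram describes only those survivors. Measure their number per area first. For bacterially made mouse protein under your conditions, 1 mM TCEP cuts that number. Findings are mixed across labs, and the effect isn't established for mammalian-expressed material, so start without reductant and check. Hold half a cleaved batch in TCEP for 30 minutes at unchanged pH. Unless it comfortably beats uncleaved background and equals or exceeds the untreated half in density and brightness, dilute and incubate in plain Tris saline.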